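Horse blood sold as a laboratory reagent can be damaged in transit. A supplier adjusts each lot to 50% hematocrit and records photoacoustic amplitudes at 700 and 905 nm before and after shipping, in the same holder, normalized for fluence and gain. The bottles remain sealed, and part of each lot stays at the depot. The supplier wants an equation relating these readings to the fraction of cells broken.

At 50% hematocrit, near-infrared amplitude can follow intact cells even though hemoglobin is conserved, possibly because lysis reduces scattering. For lysed fraction f, the empirical approximation is P ≈ (1 − f)(εHb·a0 + εHbO2·b0), where ε denotes extinction coefficients and a0 + b0 = T0 is baseline apparent hemoglobin.

Solving P = εHb·a + εHbO2·b at both wavelengths therefore gives T = a + b ≈ (1 − f)T0, so f ≈ 1 − T/T0.

Support is limited to human blood, so check and correct this estimate using retained horse blood mixed with 0–30% of its own lysate.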